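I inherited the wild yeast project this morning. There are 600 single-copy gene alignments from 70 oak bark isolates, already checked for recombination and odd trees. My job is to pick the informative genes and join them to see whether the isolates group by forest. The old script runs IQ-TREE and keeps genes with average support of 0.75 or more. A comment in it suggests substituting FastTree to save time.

Would 0.75 still mean the same thing? No, FastTree's SH-like values sit well above IQ-TREE's SH-aLRT values even on a common scale, so I could end up rejecting hardly anything. I would have to recalibrate against IQ-TREE before trusting the swap. It is simpler to get my speed from `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one gene per core. I'll average all internal supports, counting zeros, divide by 100 and keep 0.75. I don't know how wide the gap is in yeast, but scoring some genes both ways would tell me.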